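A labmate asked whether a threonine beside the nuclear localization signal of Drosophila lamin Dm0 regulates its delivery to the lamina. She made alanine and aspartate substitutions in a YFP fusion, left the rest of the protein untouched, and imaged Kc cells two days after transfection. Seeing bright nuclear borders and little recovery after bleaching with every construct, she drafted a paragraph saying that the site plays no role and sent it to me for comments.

The paragraph claims more than the experiment can support. Every construct can be farnesylated, and that lipid can hold defective lamin at the envelope and restrain its movement. The images and the bleaching curves thus lean toward the same false negative.

The essential addition is a parallel series that cannot be farnesylated. She should mutate the CaaX cysteine to serine in the wild type and both mutants, then run all six together. Each mutant belongs beside the similarly expressed wild type from its own series, since even normal lamin targets the rim less well without its lipid.

I would count about 200 cells per construct at 24 and 48 hours, calling them nuclear or cytoplasmic when at least 75% of the signal lies there, and otherwise mixed. Rim, nucleoplasm and cytoplasm need separate bleaching comparisons.

If a mutant accumulates in the cytoplasm only in the new series, the anchor may have been offsetting poor import or retention. This behavior has little precedent and her site may prove unimportant, but she needs both series before arguing that.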